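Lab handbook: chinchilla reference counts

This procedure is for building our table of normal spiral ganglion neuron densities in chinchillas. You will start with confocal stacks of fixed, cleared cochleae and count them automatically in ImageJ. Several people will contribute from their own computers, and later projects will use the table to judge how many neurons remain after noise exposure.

1. Install ITCN from the Center for Bio-Image Informatics at UC Santa Barbara. The ImageJ website offers a namesake that averages about 60% above manual neuron counts in confocal images of cleared guinea pig cochleae. An inflated reference would make healthy ears look depleted.

2. Confirm that your copy has a threshold field, and type 0.1. The overcounting download has no such field.

3. Write the version and threshold beside each entry, since "ITCN" alone won't tell later users whether their numbers are comparable.

4. Recount contributions from the other download, so that the table holds one method.

Can we be sure this gives correct chinchilla numbers? The difference between downloads, and the close average agreement with people at 0.1, are dependable for one setup using fixed, autofluorescent guinea pig tissue. The size of the excess and the accuracy of 0.1 aren't established for chinchillas, hence the last step.

5. Count matching areas manually and blind, covering different animals and turns. An automated-to-manual ratio that stays well above 1 reveals inflation. Complete this comparison before releasing the table.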